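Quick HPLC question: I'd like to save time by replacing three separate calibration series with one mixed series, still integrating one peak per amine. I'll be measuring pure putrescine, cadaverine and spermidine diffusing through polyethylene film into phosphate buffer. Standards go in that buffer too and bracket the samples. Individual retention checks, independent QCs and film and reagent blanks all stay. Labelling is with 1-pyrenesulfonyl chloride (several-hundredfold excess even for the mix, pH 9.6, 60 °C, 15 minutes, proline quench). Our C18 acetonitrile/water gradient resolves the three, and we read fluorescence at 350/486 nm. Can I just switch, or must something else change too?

Separate calibration series work because each amine reacts with plenty of reagent and produces a peak that belongs to it alone. Mixing them is safe as long as both things remain true, so the first place to look is competition during labelling. With a several-hundredfold excess even for the mixture, the amines consume very little of the sulfonyl chloride, even allowing for two reactive sites on each diamine and three on spermidine. Hydrolysis will take some reagent at pH 9.6 and 60 °C, but it does so equally in your single standards. Each amine should therefore reach the same degree of labelling before the proline goes in.

Your detection deserves a moment's thought, because 486 nm is pyrene excimer emission. If that depended on separate molecules meeting, the response could change with whatever else was present. Here the pyrenes are tethered to the same polyamine chain, so the excimer forms within a molecule, and the three derivatives are separated before they reach the detector anyway. Labelled proline and hydrolysed reagent carry only one pyrene and emit mainly at shorter wavelengths, and mixing the standards adds essentially nothing to their background. The reagent also has only one reactive group, so it cannot link different amines into new products.

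The three amines will have different response factors, but integrating one peak per amine still gives each its own curve. Your gradient resolves them, and the individual retention checks preserve the assignments. Matrix mismatch would be a concern with food or tissue extracts, whereas you have pure compounds entering the same buffer used for the standards. The film blanks cover anything leaching from the polyethylene, bracketing keeps you within the calibrated range, and the independent QCs would already expose a mistake in making up the mixture.

Nothing that made the separate curves valid is lost by putting the standards in one vial. You can switch to the mixed series and leave the rest of the method alone.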